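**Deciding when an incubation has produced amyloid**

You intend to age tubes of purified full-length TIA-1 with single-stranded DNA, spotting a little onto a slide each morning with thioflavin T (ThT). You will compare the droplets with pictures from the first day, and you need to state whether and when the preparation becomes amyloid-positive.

Expect similar-looking slides even as fibrils form, since these droplets neither deform nor visibly brighten. Instead, include ThT at mixing and monitor bulk fluorescence against a dye and DNA blank. Take the half-time of a clear rise that plateaus, using independent preparations. Look for new fibrils by negative-stain electron microscopy of fresh and aged aliquots.

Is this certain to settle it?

No. It works for this mixture, but a curve without a plateau gives no half-time, and conflicting readouts need another assay. When both indicate fibrils, declare the preparation positive, whatever the slides show.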